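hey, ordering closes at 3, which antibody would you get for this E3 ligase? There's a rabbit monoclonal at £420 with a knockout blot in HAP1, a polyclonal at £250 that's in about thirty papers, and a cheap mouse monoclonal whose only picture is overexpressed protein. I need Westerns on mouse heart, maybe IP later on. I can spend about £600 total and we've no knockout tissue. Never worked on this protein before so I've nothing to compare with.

Get the £420 rabbit monoclonal, provided mouse is listed as reactive or the immunogen is nearly identical in mouse. It's the only one with real evidence of specificity, though HAP1 is human, so that blot doesn't guarantee a clean result in heart.

Before 3:

1. Check that the knockout blot shows the full lane, with the main band disappearing at about the expected size.
2. See whether the guarantee covers mouse Westerns. Listed IP is a bonus.
3. If mouse reactivity looks doubtful, buy the polyclonal instead, ideally after finding a knockout or knockdown control in one of those papers. Citations alone prove little.

Skip the mouse monoclonal. It may not see endogenous levels, and anti-mouse secondary picks up the tissue's own IgG at 50 and 25 kDa.

Keep the remaining £180 towards siRNA in a mouse line that expresses the ligase, such as C2C12 if it does, as your substitute for knockout tissue. For the first blot, load 30 to 50 µg of heart lysate in RIPA with protease inhibitors, and use the datasheet dilution (often 1:1,000) overnight at 4°C. Run HAP1 or another expressing human line alongside, so a blank heart lane is interpretable. Many E3s turn over quickly, so a few hours of 10 µM MG132 may strengthen the band in your control cells.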